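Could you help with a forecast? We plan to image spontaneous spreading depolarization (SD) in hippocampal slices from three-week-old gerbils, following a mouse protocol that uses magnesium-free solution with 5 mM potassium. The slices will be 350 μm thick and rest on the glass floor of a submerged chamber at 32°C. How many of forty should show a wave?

I can't give you a number, because you're keeping a protocol's solution while changing the animal. How often an event arises on its own belongs to the whole preparation, and even related species can respond quite differently to the same provocation.

Your gerbils are one unknown, and the glass floor, which keeps flow from the underside, is another. I suspect that budgeting on the best mouse yield would leave you far short of waves.

In this solution, species and chamber largely decide whether SD appears. About 80% of mouse slices give it with flow above and below, but only about 20% with flow above alone, probably because of poorer oxygenation. Submerged rat slices mostly give seizure-like events and almost no SD, even at three weeks, so youth is no guarantee.

Raise the slices on a mesh with two-sided flow at 5–7 mL/min, and pilot a few gerbils alongside mouse slices as a positive control. Record in CA3 for a full hour, counting SD only when a large DC shift accompanies a slowly travelling optical wave. Base your forecast on that pilot.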